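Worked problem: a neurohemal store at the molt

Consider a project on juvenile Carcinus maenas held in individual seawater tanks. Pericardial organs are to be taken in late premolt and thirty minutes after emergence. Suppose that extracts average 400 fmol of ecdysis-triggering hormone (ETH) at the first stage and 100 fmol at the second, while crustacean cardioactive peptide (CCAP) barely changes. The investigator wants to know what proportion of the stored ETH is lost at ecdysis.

The tempting answer is 100 × (1 − 100/400), or 75%. It assumes that unchanged CCAP guarantees equal recovery of ETH, but the peptides are distributed differently. CCAP occurs throughout the organ, whereas ETH is densest on the bars flanking the branchiocardiac veins. Those parts are difficult to retrieve from molting animals. Even in intermolt, an incomplete organ may supply only about a twentieth as much ETH as a complete one, probably for want of those parts. Whether ecdysis truly lowers the store is unresolved.

The answer therefore depends on the dissection. Begin by recording, before extraction, whether each organ retains its ETH-rich regions, and reject specimens on that record alone.

To evaluate CCAP, use three to five intermolt crabs. Keep one intact organ from each as the standard, and cut its intact partner into vein-side tissue and remainder. Assay both peptides, confirm that the portions account for the standard, and trust CCAP only if it declines in step with ETH.

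This problem supplies no evidence of completeness at either stage. Report 400 and 100 fmol as amounts recovered, and withhold the 75%.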